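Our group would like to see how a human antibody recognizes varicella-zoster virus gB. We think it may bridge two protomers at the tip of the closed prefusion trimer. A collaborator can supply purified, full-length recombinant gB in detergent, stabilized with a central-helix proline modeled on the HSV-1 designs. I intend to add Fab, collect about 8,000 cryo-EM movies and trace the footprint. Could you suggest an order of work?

Begin by imaging your collaborator's protein without Fab. In full-length HSV-1 gB in detergent, the central-helix prolines H516P and N511P each hold the trimer open in a primed state, whereas the unmodified protein is mostly closed. That may or may not carry over to varicella-zoster gB, so classify before requesting a different construct. It matters here because an open tip could separate the two halves of your epitope, and you might mistake a partial footprint for the whole one.

First, freeze the unbound protein in the buffer you intend for the complex. Leaving out the Fab lets you see what the construct does without an antibody influencing its shape.

Second, collect a pilot dataset sufficient to show the central helices. Remove damaged particles and count any postfusion rods separately.

Third, divide the prefusion-like particles into several 3D classes, since a single consensus map can conceal a mixture.

Fourth, place the closed and open wild-type HSV-1 models in each class, judging the architecture more than the fine fit. A sealed tip over straight, closely packed helices indicates closed gB. A split tip, with a helix bend near the position corresponding to HSV-1 residue 511, indicates open gB. Tally the particles in each.

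If the sample is mostly open, ask for the wild-type protein and repeat the pilot. Don't just swap in another stabilizing substitution, because even the non-proline change H534F abolishes closed HSV-1 gB. If wild type proves too mixed, review extraction and processing, then consider testing a proline-free counterpart of S392C/A527C, the disulfide that makes the HSV-1 protein uniformly closed.

If the supplied sample is mostly closed, keep it, proline included. Add excess Fab, collect your 8,000 movies, and trace the footprint in the closed, Fab-bound class.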